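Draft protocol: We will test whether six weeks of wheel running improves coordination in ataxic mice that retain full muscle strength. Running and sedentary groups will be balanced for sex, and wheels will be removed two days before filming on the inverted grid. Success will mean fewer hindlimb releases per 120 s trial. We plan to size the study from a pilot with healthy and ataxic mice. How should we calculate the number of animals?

Comments: Tiredness from recent running might seem a confound, but the two days of rest make that unlikely.

Before any calculation, notice that success is defined as less of a behaviour that may require competence. As ability returns, an animal can probably risk letting go of supports that it once needed, so apparent errors may multiply with recovery. Your sedentary ataxic mice will probably release so rarely that there is almost nothing to reduce. If running makes them climb more like healthy mice, the protocol will record harm, and no sample size will repair that.

Releasing the hindlimbs while the forelimbs hold can indicate better function. Ataxic mice instead stay attached and stop briefly, even when they hang just as long. This is known from one model, and whether training shifts it is untested, so establish the endpoint first.

1. Score the pilot blind, separating releases from missed grasps and slips that end in a fall.
2. Count pauses and total immobile time. Try a 1 s minimum, because typical pauses last under 3 s.
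3. Divide by time spent hanging if that varies much.
4. Within each genotype, check whether more releases and less immobility accompany better beam walking.
5. If they do, calculate numbers from the pilot's variability, for a two-sided test able to detect a partial rise in releases or fall in immobility.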